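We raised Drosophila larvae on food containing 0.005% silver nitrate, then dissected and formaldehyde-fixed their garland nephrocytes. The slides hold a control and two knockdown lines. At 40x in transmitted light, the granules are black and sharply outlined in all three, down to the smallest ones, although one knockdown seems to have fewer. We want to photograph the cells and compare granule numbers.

Even the smallest granules are already black, in every line. A granule is counted when it transmits noticeably less light than its surroundings, so the count depends on both abundance and contrast. Yellowish silver inclusions transmit enough light to be missed, and need an equal UV exposure, about 10 seconds from a mercury lamp through the DAPI cube, to brown them. Yours have ample contrast, so that step offers little. Photograph in ordinary brightfield with fixed camera settings, merge several focal planes, and compare granules per cell as planned.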